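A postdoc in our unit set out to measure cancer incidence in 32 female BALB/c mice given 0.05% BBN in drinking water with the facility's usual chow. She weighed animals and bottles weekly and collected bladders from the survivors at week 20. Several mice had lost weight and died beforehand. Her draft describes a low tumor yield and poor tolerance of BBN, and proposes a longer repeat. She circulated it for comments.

Records like these arise when cancer grows above the organ being sampled. BALB/c females on this regimen mostly develop invasive urothelial carcinoma of the renal pelvis or ureter. Roughly 85–90% of evaluable mice can be expected to have it by weeks 17–20, while a fifth or fewer have bladder cancer. It is therefore the leading explanation for her losses, and a longer run would probably lose more animals. Obstruction and renal failure are possible mechanisms, but neither is proven.

I recommend these steps for the repeat.

1. Match the animals to the question. Keep BALB/c females for upper tract disease, or choose C57BL/6 males for bladder disease.

2. Specify one chow and record it. Purified, alanine-free feed can move disease away from the upper tract without preventing bladder cancer, although the responsible dietary difference is unknown.

3. Watch weight, posture, hematuria and drinking from the first month, since invasion can begin by about two months. End near week 17, apply humane endpoints, and allow for losing perhaps a third early.

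4. Above all, collect both kidneys, both entire ureters and the bladder from every mouse, including those found dead. Section the pelves and ureters even if they appear healthy, as tumors often affect just one side. Use untreated mice for normal tissue, because the opposite side also carries mutations.

5. Report the sites separately. Add left-positive and right-positive mice, subtract bilateral cases, and divide by the number examined. Then include unexamined deaths in the denominator, counting them first as negative and then as positive, to obtain bounds.

6. Check that declining mice had invasive upper tract tumors and normal water intake. If either is missing, investigate other causes.

The expected rates have a narrow evidence base and may not hold at other doses or durations. She should pilot with her own supplier and chow, and describe the existing deaths as suspected cancer deaths.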